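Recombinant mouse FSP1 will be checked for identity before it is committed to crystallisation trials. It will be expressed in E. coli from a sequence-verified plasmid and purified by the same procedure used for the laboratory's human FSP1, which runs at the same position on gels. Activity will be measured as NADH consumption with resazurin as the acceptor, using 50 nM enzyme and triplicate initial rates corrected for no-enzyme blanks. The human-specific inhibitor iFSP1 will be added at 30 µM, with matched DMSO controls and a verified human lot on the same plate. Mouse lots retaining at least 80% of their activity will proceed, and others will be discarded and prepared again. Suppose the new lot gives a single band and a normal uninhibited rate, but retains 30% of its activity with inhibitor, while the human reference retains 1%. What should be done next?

Losing 70% of the activity fails the rule, but does it show that the protein is wrong? The plasmid is sequence-verified, although that cannot exclude a swapped tube or carryover from a shared column, and a gel cannot distinguish the two species. A complete swap fits poorly, since human enzyme should have fallen to about 1%, like the reference. A mixture would need human FSP1 to supply roughly 70% of the activity, which is far beyond trace carryover, though possible after a gross handling error.

Solvent effects are covered by the matched DMSO, and background NADH loss by the blanks. The normal uninhibited rate argues against a largely damaged preparation. The human reference shows that the inhibitor works, but it tells me nothing about how authentic mouse enzyme responds to this dose. The 80% rule assumes that response, and there is no verified mouse lot on the plate.

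Species selectivity is usually a difference in potency, and 30 µM is a high concentration. On a simple inhibition curve, 1% remaining activity puts the human half-maximal concentration near 0.3 µM, while 30% puts this lot near 13 µM. These are rough estimates, but a fortyfold difference could easily earn a compound the description human-specific. Nonspecific inhibition through aggregation is also possible at this dose. Either way, pure mouse FSP1 could give exactly this result. If so, every replacement would fail too, and I would keep discarding good protein while hunting for contamination that was never there.

I think authentic mouse enzyme is the likelier explanation, but one inhibitor concentration cannot separate it from a mixture, and crystallisation is too expensive to start on that guess. The sequences differ enough for mass spectrometry to answer directly, and a majority human component would be obvious. I would keep the lot, postpone any new preparation, and measure its intact mass alongside the human reference. If it shows the expected mouse mass without a human component, it goes into trials and the 80% rule is withdrawn.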